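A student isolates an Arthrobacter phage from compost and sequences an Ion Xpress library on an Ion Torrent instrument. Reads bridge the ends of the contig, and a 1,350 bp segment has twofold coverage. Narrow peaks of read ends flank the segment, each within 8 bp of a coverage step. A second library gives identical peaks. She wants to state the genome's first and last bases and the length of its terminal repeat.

Calling these peaks exact could understate the repeat.

**Why is their agreement insufficient?** Underrepresented terminal DNA pulls peaks and coverage steps inward together, even in replicate libraries.

**What can she report now?** The positions are approximate, and 1,350 bp is a likely minimum. Either end might extend about 75 bp further, though sparse evidence sets no firm limit.

**What establishes each end?** She should Sanger-sequence virion DNA outward, priming 150–250 bp inside each repeat boundary. The terminal base immediately precedes the untemplated A where the signal falls by about half.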